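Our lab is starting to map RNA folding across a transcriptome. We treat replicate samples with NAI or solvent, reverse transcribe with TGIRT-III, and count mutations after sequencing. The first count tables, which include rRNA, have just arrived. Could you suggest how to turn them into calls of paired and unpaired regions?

Plan around the possibility that adenine will be your least responsive base. Experience with other SHAPE protocols suggests the opposite, but with this reagent and enzyme, pooling all bases for normalization can make free adenines appear paired.

Use positions reaching 1,000 reads in both treated and solvent libraries, and take the difference in mutation rate. Before scaling anything, view each base's cumulative rate distributions and divide adenine's average increase by that of the other three. Make sure the replicates tell the same story.

Most importantly, examine accessible, unpaired nucleotides in rRNA. An adenine shortfall at those sites suggests a technical cause. Consider separate normalization for each base if adenine still discriminates paired from unpaired sites. If it does not, withhold its folding constraints so that you avoid boosting noise. Accept only changes that improve the match to the known rRNA structure.

Make your calls over windows of about 50 nucleotides, and confirm them with adenines removed. These safeguards are untested and the expected ranking derives from a single protocol, so let your own calibration settle the matter.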